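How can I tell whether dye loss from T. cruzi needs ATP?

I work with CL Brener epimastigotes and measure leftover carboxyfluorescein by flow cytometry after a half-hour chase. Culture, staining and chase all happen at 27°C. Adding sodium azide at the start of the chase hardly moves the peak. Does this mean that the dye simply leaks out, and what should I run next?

Move loading and chase to 37°C, keep a duplicate set at 27°C, and give the cells 40 mM azide for a full hour beforehand. Even with proper pretreatment, azide may shift only a few percent of cells at 27°C, compared with roughly a third at 37°C. Warm controls probably empty faster, making depleted cells stand out, so your result does not establish leakage.

Pretreat in glucose-free PBS, and keep treated cells and controls in PBS throughout. Stain a million cells with 5 µM carboxyfluorescein diacetate for 30 minutes and put a sample on ice to check loading. Spin at 1,000 × g for 10 minutes, chase for 30 minutes in prewarmed PBS, then spin into cold PBS.

For each temperature, draw the gate at the control's 95th percentile and report treated minus control positives. Check viability at 37°C too.

As supporting tests, try 1 mM iodoacetic acid pretreatment and compare buffer with and without glucose. Expect glucose to roughly double the loaded-to-chased median ratio, or more. These sizes rest on one strain, so let your duplicate sets confirm them.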